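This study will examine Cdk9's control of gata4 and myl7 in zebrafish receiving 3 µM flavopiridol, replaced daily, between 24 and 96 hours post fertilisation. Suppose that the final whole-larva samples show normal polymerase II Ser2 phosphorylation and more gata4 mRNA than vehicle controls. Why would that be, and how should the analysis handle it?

That outcome is expected: phosphorylation falls and then recovers under this treatment, while gata4 moves from decreased to increased. The reason is unsettled. Cdk9 protein rises, which fits feedback, although inhibitors do not generally produce that rise. Older larvae may instead absorb less drug or eliminate it faster.

We will assay both transcripts and phospho-Ser2 four hours after dosing begins and at harvest, with stage-matched vehicle groups, total polymerase and a validated RNA reference. Early RNA is essential, because transcript rebound also occurs without phosphorylation recovery in cancer cells given other CDK inhibitors. Brief exposure of previously untreated older larvae will show whether the dose works at that age.

If phosphorylation never declines, interpretation will await demonstrated inhibition. Equally low phosphorylation with a sustained RNA change will justify using the harvest value. Recovery, or a waning, inverted or delayed RNA change, will be reported as a prolonged-treatment response with no mechanism attached. We will then treat the direction in the earliest confirmed inhibited sample as our hypothesis, and test it by knockdown with Cdk9 protein loss measured.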